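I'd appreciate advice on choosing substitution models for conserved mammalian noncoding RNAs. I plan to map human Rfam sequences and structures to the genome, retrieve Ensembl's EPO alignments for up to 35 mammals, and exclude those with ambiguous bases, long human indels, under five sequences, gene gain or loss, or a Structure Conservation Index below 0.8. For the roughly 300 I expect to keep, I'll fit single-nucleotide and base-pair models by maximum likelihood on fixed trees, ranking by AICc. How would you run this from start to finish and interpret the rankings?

Base-pair models treat stem partners as one evolving unit, capturing dependence that single-nucleotide models ignore. EPO aligns genomic sequence without using RNA structure, so it has no built-in tendency to manufacture compensatory changes. Misalignment would need to be widespread to alter the overall ranking, and it concentrates in divergent, indel-rich sequences, which your filters largely remove. The alignments are suitable for this comparison.

I would proceed as follows.

1. Record database releases, extract each locus on the correct strand, transfer the Rfam pairs through the human sequence and apply your filters.
2. Prune the species tree to each alignment, keeping that topology for every model.
3. Fit single-nucleotide models such as HKY and GTR to loops, combined with single-nucleotide, seven-state or sixteen-state models for stems, with and without gamma rate variation. Optimize branch lengths from several starting points.
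4. Make the likelihoods describe the same data. Seven-state models pool mismatches, so they need a correction to the sixteen-state space.
5. Calculate AICc with all free parameters counted and one consistent definition of sample size, then tabulate differences and Akaike weights by RNA class.

Treat models within about 2 units as similarly supported, and those more than about 10 behind as poorly supported. A base-pair winner indicates that modelling stem partners jointly describes that RNA better. A single-nucleotide winner may simply reflect too few substitutions to justify extra parameters, even in a well-conserved structure.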